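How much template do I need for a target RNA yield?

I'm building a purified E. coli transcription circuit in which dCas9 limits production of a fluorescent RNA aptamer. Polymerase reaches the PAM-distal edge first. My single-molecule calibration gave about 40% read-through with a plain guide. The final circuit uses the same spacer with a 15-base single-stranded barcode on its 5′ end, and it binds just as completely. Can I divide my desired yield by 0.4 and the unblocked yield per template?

That calculation will probably give you too much RNA, because the calibration belongs to a different 5′ end. From this direction, polymerase pushes the DNA strands back together and unpeels the guide. A free barcode is expected to make eviction easier, most likely by initiating RNA–DNA separation. Equal binding before transcription says little about surviving the collision.

The simplest fix is to drop the barcode. If you need it, measure plain and barcoded guides side by side at the circuit's GreB concentration, with one chase time. Correct for templates that lacked or spontaneously lost either protein. You need your own number, since the effect rests on sparse in vitro evidence and cannot be predicted from tail length.

For a single round with full occupancy, use template needed = desired yield/(unblocked yield per template × read-through of the final guide). Confirm this by bulk run-off.

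Should you want less leakage, swap the barcode for a six- or seven-base inverted repeat that pairs with the displaced DNA strand. That bridges the bubble and tightens the block, and it needs its own calibration.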